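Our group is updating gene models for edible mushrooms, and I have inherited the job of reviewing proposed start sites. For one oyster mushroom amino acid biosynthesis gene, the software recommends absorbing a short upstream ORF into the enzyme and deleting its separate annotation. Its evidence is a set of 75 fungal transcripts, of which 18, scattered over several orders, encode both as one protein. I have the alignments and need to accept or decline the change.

A gene with a functional regulatory uORF can also produce transcripts in which that sequence is spliced onto the main protein. In plants, these can reach roughly a quarter of homologs across distant groups. My 18 scattered records therefore do not establish an annotation error.

I will confirm that each transcript's largest ORF encodes the enzyme, and score it as fused if the upstream match lies inside, in any frame. If the counts hold, fused divided by total is 18/75, or 0.24.

The essential step is calibration. The plant threshold of 0.3 is empirical, with thin evidence near the boundary, and may not suit fungi. I will score established fungal regulators, such as the arginine attenuator peptide, in the same database release, requiring ten transcripts apiece, and set a threshold that keeps them.

If 0.24 sits just beneath it, I will retain the separate annotation with an ambiguity flag, check peptide conservation and our mushroom's splice variants, and request a reporter comparison of native and frameshifted leaders. Both gene models might be correct for different isoforms.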